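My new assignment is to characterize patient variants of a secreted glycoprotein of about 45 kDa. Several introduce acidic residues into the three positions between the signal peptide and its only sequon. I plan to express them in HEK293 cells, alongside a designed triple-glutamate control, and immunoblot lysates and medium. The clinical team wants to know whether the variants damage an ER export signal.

Before I blame an export signal, I need to know whether these proteins get their sugar. Cab45 translated in vitro with three glutamates in the equivalent positions is cleaved but goes unglycosylated, with its sequon intact. That doesn't settle my variants, since some acidic mutants are glycosylated and the picture varies from lab to lab. Still, a missing glycan could affect secretion by itself, and the DNA sequence won't reveal it.

First, I'll make Asn-to-Gln versions of wild type and every variant. That gives me a default comparison in which the glycan can't differ.

Second, I'll run lysates containing the original constructs with and without PNGase F on one long gel. Wild type has to drop, or I can't interpret the digest. A variant that drops equally has kept its glycan. One that drops less or not at all, and lines up with wild type after digestion, is cleaved but unglycosylated.

Third, if the bands are unclear, I'll load the Asn-to-Gln set plus a cleavage-blocked Asn-to-Gln construct, and run the 26 kDa marker off the bottom. A cleaved, sugarless variant should match its own Asn-to-Gln partner and sit below the uncleavable protein.

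Fourth, if I follow up in vitro, I'll read only protease-protected bands, since those are the chains inside membranes. On ice, I'll use 0.5 mg/ml proteinase K for 1 hour, 250 U/ml benzonase for 10 minutes, and 6.25 mM fresh PMSF for 3 minutes. Then I'll dilute 1:10 in 1% SDS with 100 mM Tris and alternate 95°C heating with vortexing for 3 minutes. An untreated sample goes alongside.

Variants that keep the glycan will be scored against ordinary wild type. For any that lose it, I'll report the loss to the clinicians and judge the export signal from the Asn-to-Gln pair.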